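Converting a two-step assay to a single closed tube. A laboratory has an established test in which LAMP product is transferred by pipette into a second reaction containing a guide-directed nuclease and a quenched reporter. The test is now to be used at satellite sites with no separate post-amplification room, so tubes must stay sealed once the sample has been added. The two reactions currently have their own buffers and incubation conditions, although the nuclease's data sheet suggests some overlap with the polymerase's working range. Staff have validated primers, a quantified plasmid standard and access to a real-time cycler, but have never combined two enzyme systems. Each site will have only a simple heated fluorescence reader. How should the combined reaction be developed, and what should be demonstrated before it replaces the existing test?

I would aim for one buffer and one temperature, first confirming that the nuclease survives a full LAMP incubation. Preincubate the guide-loaded enzyme in LAMP buffer at 45 to 65 °C for 0, 15 and 30 minutes, then add purified amplicon and reporter. Treat its limit as a ceiling and scan the complete reaction downward in 2 °C steps, to about 44 °C if the nuclease is only moderately heat-tolerant. Such enzymes can work best below LAMP's usual range, because each activated nuclease cuts many reporters and modest amplification is enough. Choose by reporter signal over the blank, since amplicon yield can steer you too hot.

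Start with your existing LAMP mix, about 50 to 100 nM preformed nuclease complex and 250 to 500 nM reporter. Titrate magnesium from 4 to 10 mM and nuclease from 25 to 200 nM, reading every minute for an hour. Optimise near the detection limit, where early template cleavage can suppress amplification. Include no-template, no-guide and two-step controls, plus a spectrally separate DNA dye to distinguish amplification failure from detection failure.

If amplification suffers, lower the nuclease concentration. If cleavage is weak, try less primer and polymerase, which can inhibit it, and recheck the temperature. If the nuclease dies even in cooler reactions, switch to a thermostable one such as AapCas12b with its own guide. Alternatively, hold the detection mix in the cap and shake it down after LAMP, provided the reader's lid does not overheat it.

Set acceptance criteria before validation. Establish the 95% detection limit in extracted sample matrix and confirm it with at least 19 positives from 20 replicates. Compare both methods blind on real samples, with roughly 50 positives, including weak ones, and 50 negatives as a starting point. Check target variants, near neighbours (cooler reactions may misprime more), inhibitors, reagent lots, storage stability and temperature errors of 1 to 2 °C. Alternate strong positives with blanks to test containment.

Finally, fix the threshold and read time on the actual site readers, and demonstrate reproducibility with site staff. Supply prealiquoted reagents, run controls and an internal control, in a parallel tube if necessary, and have all tubes discarded unopened.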